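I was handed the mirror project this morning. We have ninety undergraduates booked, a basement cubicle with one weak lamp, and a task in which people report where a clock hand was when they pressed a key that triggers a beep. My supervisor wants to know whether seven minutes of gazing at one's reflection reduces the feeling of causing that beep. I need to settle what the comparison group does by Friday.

Most people would reach for a soothing nature video. But sitting alone in that gloom, passively watching, my average and high dissociators would probably become detached too. I would be comparing two inductions and could miss a real loss of agency. I'll display an article on Dutch painting instead, with the same cubicle, lamp, and seven minutes, and ask them to read until stopped. Reading may still absorb them, and it hasn't been tested much, so I'll track absorption and depersonalization/derealization separately, checking that the latter stays flat across trait levels.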